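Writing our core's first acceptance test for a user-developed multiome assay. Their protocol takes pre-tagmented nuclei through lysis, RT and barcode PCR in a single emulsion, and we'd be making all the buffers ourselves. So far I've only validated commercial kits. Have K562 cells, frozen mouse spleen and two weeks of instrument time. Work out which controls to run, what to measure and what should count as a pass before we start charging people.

I'll base acceptance on a K562 and mouse spleen mixture, run on three separate days against a commercial multiome kit, with pass criteria fixed beforehand. The mixture exposes doublets and leakage, while spleen tests performance in RNase-rich, low-RNA tissue.

Days 1 to 3 go to qualifying two independently made buffer lots by bulk ATAC and RT-qPCR, ideally against the developer's aliquots. I'll also image droplets before and after cycling, since merging scrambles barcodes. Days 4 to 7 cover the three runs, across both lots and two operators, each targeting 3,000 nuclei mixed 1:1 before tagmentation. One preparation also feeds the kit, a double loading, and no-nuclei, no-RT and no-Tn5 controls. The remaining time is for sequencing and one repeat.

Before locking the recipe, I'll check its magnesium. Raising droplet MgCl₂ from 2 to 4 mM helps RNA but can lower the ATAC fraction in peaks, probably because leftover Tn5 reactivates and free adapters prime, despite EDTA and washing. If their mix suppresses neither, I'll pilot 4 mM with and without 1 µM unamplifiable decoy duplex plus 0.5 µM 3′-blocked adapter-complementary oligo (final concentrations), aiming to keep the RNA yield with a fraction in peaks near a 2 mM control's.

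I'll sequence about 25,000 read pairs per nucleus per modality and compare each species separately at matched depth. My provisional K562 limits are medians of 1,500 genes and 3,000 unique fragments, with 40% in peaks. For spleen, I'll require 500 genes, 2,000 fragments, and B, T and myeloid cells resolved in both modalities. TSS enrichment should reach 70% of the kit's value in the same pipeline. These are starting points to check against the developer's data before locking them.

Every standard run should also show both modalities passing in 80% of called nuclei, species agreement between modalities in 98% of singlets, and under 5% wrong-species counts. Total doublets, roughly twice the mixed-species fraction, should stay below 10%. Median complexity should agree within 25% between runs, and negatives should give under 1% of normal usable counts in the relevant library. I'll record recovery to set input requirements.

Charging starts after three consecutive passes. If the kit also fails, I'll fix the nuclei preparation first. If only spleen fails, we launch for cell lines and treat tissues as pilots. Freezing aliquots of the mixed nuclei now gives us a reference for every future buffer lot.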